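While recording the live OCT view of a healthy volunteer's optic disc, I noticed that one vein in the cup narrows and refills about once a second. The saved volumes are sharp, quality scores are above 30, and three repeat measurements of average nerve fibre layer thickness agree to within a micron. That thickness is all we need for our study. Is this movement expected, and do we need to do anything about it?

Yes, it's expected, and you don't need to do anything about it. You're seeing spontaneous venous pulsation, which is visible in most healthy eyes. The pressure difference between the inside of the eye and the vein behind the lamina varies with each heartbeat, so the vein briefly narrows and refills near where it leaves the eye. About once a second is just what you'd expect from a resting pulse.

It won't meaningfully affect your measurement. The pulsation is largely confined to a short stretch of vein on the disc, while nerve fibre layer thickness is normally measured on a circle about 3.5 mm across, well outside the cup. Your volumes are sharp, the quality scores are good, and agreement within a micron is as good as you can reasonably expect from the instrument. There's no need for cardiac gating, extra averaging or a repeat visit.

Keep these scans and carry on with the same protocol, including the usual check that the circle is centred and the segmentation lines follow the layer. You'll see the pulsation clearly in some volunteers and not at all in others, and its absence in an otherwise healthy person is no reason to exclude them.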